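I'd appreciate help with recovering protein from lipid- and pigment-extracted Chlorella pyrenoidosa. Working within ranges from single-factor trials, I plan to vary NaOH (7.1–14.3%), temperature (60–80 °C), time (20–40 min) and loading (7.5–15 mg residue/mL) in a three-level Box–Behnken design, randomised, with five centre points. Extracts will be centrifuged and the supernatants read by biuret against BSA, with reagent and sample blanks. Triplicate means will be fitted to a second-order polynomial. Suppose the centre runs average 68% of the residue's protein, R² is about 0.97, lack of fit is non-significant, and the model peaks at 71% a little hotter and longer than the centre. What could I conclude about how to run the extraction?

One thing I'd consider is whether the biuret response changes with extraction severity. Roughly 2 to 3.5 M NaOH will cleave some protein, but biuret still detects peptides down to about three residues. Distorting your surface would take extensive breakdown, which is unlikely to dominate within 40 minutes. Leftover colour is covered by your pigment extraction and sample blanks, and a difference in response from BSA would mostly rescale the yields without moving the peak.

The predicted gain is also small. Three percentage points may be close to the model's prediction error, even with that R², so compare it with the scatter of your five centre runs. This limits how precisely you can place the optimum, but it costs you little, because the centre is already nearly as good.

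Finally, alkali this strong racemises amino acids and forms lysinoalanine. That would matter if you wanted food-grade or intact protein, but it doesn't undermine a measurement of how much dissolves.

You can reasonably conclude that the model describes the tested region well and that extraction reaches a broad maximum of about 70%, slightly hotter and longer than the centre (about 10.7% NaOH, 70 °C, 30 minutes and 11 mg/mL). Run the predicted optimum in triplicate alongside the centre, expecting roughly 71% and 68%. Adopt it if the gain holds and is worth the extra heating, and otherwise keep the centre conditions. Report the result as protein solubilised, in BSA equivalents, since any later isolation will bring its own losses.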